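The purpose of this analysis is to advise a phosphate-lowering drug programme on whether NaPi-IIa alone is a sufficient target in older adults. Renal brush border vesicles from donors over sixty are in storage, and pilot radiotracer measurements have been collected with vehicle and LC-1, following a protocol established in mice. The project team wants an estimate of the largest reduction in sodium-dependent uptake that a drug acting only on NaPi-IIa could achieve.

Conventionally, the fraction inhibited by LC-1 would serve as that ceiling. However, LC-1 inhibits NaPi-IIb and NaPi-IIc as well as its published target, which would raise the human ceiling by about 20–40 percentage points and could double the apparent benefit. Mouse validation cannot expose this, since mice have almost no NaPi-IIb/c uptake in these vesicles. We will therefore base the decision on the selective inhibitor BAY-767.

1. We will titrate BAY-767 and LC-1 in our vesicles from 1 nM to their solubility limit of 100 µM. We expect to work at 100 µM in the uptake solution.
2. Every preparation will receive vehicle, BAY-767 and LC-1 in parallel, in triplicate, in both NaCl and KCl, with 1% DMSO throughout.
3. Uptake will run for ten seconds at 25°C and pH 7.4, once linearity is confirmed.
4. Subtracting each treatment's KCl value from its NaCl value will yield V for vehicle, S for BAY-767 and P for LC-1.
5. The ceiling for a NaPi-IIa drug will be 100 × (V − S)/V. The additional reach of a drug that also blocks NaPi-IIb/c will be 100 × (S − P)/V, leaving 100 × P/V outside the SLC34 family. We will calculate these per donor and summarise by sex and age group.
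6. We will require V ≥ S ≥ P within error, with sodium-independent phosphate uptake and sodium-dependent leucine uptake unaffected. Mouse controls should give nearly equal S and P.

We will flag titrations that lack a plateau. Partial block by BAY-767 would understate the ceiling and favour a broader drug, while cross-inhibition would do the opposite. Partial block by LC-1 would enlarge the apparent non-SLC34 remainder.

Our report will neither separate NaPi-IIb from NaPi-IIc nor identify that remainder. It will state that selectivity evidence comes from expression systems and that vesicle uptake does not measure reabsorption in patients.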